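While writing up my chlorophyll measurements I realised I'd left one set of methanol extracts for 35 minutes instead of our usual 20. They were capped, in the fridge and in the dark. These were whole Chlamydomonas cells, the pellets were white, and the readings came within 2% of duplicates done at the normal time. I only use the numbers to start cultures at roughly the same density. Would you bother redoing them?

No, I'd keep them. An extra 15 minutes capped, cold and dark causes negligible chlorophyll breakdown or evaporation, and the white pellets show that extraction was complete. Agreement within 2% is ordinary pipetting scatter and more than good enough for matching starting densities. Just note the 35 minutes in your write-up and use the numbers as they are.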